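Clustering neural responses is meant to reveal how many task variables a brain region encodes. Yet the best-scoring solution tends to contain too few, probably in part because correlated variables produce neighbouring clusters that are treated as one.

Physiologists count the vesicles released at a synapse by dividing the evoked response by the average spontaneous one. In hyperexcitable flies this also gives too few, probably because spontaneous events contain several vesicles. The mechanisms differ, but both methods mistake an unresolved group for a unit.

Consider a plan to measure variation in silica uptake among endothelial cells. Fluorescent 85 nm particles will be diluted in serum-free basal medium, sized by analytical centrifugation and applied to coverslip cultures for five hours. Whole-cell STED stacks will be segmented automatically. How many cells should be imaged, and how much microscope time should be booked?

Sample size depends on what a spot represents. Like a merged cluster or a compound synaptic event, it may hold many units. Heavily loaded cells would then score too low, and further replicates would only make the wrong answer more precise.

There is specific reason for suspicion. On lung epithelium, serum-free silica can gather into micrometre-sized masses despite good dispersion in the centrifuge. Detectors saturate and segmentation fails. If endothelium does likewise, the entire booking could yield nothing countable.

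Book a short pilot first, and change the exposure to complete medium with 10% serum, which probably stabilises particles with a protein coat. Use a fresh dilution near 50 µg/mL, wash twice and fix. Examine about twenty cells, repeating at a lower dose if their surfaces bear clumps. Once the images show well-separated spots, use the variation in those counts to size the main experiment.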